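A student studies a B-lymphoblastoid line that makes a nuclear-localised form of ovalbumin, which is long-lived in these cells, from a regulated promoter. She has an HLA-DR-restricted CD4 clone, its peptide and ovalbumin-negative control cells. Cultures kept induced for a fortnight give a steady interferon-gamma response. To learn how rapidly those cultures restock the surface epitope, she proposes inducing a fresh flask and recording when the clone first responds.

Question 1. Why might her proposal mislead her?

Answer. A fresh flask must first accumulate ovalbumin for the class II pathway to use. That can add days which the established cultures would not need.

Question 2. What should she do instead?

Answer. She should acid-strip the established cultures, because extended cold exposure can remove even class II recognition from living cells. She washes them in PBS, ices them for 20 minutes in 0.131 M citric acid plus 0.066 M Na2HPO4 (pH 3.1), neutralises with medium, washes and recultures with inducer. Starting immediately and continuing over several days, she halts recovery in samples with 10 minutes each of 1% paraformaldehyde and 0.2 M glycine. After washing, she measures 18-hour interferon-gamma release below saturation and tracks (stripped − negative control)/(unstripped − negative control).

Question 3. What must she verify, given how few epitopes have been examined?

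Answer. The ratio must begin near zero, or the exposure needs adjusting. The stripped cells must also stay viable and stimulate the clone when pulsed with peptide.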